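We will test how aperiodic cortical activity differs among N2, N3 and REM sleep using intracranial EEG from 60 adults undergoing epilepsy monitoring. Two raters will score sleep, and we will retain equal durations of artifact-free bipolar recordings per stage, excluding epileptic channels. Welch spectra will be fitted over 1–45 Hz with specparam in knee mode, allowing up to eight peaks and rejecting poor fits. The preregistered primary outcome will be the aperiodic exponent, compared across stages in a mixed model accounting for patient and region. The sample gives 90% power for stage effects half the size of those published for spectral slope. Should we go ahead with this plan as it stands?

The sampling gives me little to worry about. Two raters and equal durations limit staging error and unequal spectral noise, bipolar derivations reduce reference contamination, and excluding epileptic channels removes the main pathological contribution. The mixed model handles repeated measurements, and eight peaks should accommodate spindles and other rhythms.

I am less sure that the primary outcome captures the effect behind the power calculation. A straight spectral slope summarizes the whole fitted band. In knee mode, the exponent describes the falloff above the bend, while a separate parameter sets where that bend lies. Two spectra can have identical exponents and very different overall slopes simply because their knees differ.

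Is that likely here? REM spectra tend to flatten at low frequencies, whereas N3 power keeps climbing toward the slow-wave range, which is just what a moving knee would describe. With the exponent fixed at 3, for illustration, moving the knee from 2 to 12 Hz reduces the fall in power across 1–45 Hz from about four orders of magnitude to under two. That is an enormous aperiodic change with no exponent effect at all. A high knee also leaves little bandwidth for estimating the exponent, so the two parameters can trade off. Rejecting poor fits won't catch either problem, because these curves can fit very well.

The 90% power for slope therefore doesn't transfer to this exponent. Switching to fixed mode would recover the familiar measure, but would blend the two changes I want to understand.

As it stands, the plan has a substantial risk of missing or misdescribing the stage difference. I would amend the preregistration before proceeding, making knee frequency in hertz co-primary with the exponent, with multiplicity correction. I would also treat knees outside the fitted band as censored, since discarding them could selectively remove N3.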